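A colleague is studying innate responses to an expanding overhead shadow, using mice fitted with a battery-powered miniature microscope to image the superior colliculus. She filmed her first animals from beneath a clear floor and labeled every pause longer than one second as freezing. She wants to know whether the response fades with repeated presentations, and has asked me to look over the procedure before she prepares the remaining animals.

Most people would begin by having a second observer score some clips, then adjusting the software to match. That establishes agreement without showing that the pauses are freezing. A mouse carrying a microscope and battery may tip its head and let the floor or wall bear the load. Rest and freezing then look the same to everyone, and a fading response could seem to persist. Removing those pauses would remove some real responses too.

This concern comes from limited observations with wireless recording headstages, so she should check it with her microscope before further surgeries. She needs a camera at the side of the arena and habituated mice that have never seen the shadow. She should record complete sessions with and without the microscope, comparing travel, stillness, and head propping.

Propping, or more stillness than daily variability accounts for, calls for a lighter or counterbalanced instrument and a repeat check. Calibration comes after posture is normal. If many pauses remain unclassifiable, she should measure freezing in separate mice without microscopes and align her imaging to shadow onset.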